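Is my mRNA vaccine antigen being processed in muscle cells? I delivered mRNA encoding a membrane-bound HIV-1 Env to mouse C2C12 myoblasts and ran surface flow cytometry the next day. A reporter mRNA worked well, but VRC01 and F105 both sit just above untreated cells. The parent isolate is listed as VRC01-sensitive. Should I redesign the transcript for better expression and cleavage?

An antibody can neutralize an isolate yet hardly stain its abundant, cleaved Env. Both of yours target the CD4 binding site, so shielding there could explain everything. Before redesigning, check expression with 2G12 and PGT121. Subtract untreated-cell background throughout, then divide PGT151, F105 and 39F individually by a marker that binds. High PGT151 with low F105 and 39F, relative to identically normalized cleaved and uncleaved controls, favors cleavage however dim VRC01 is. This rests on few Envs, so confirm it in your myoblasts by blotting plasma membrane Env for gp120 versus gp160.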